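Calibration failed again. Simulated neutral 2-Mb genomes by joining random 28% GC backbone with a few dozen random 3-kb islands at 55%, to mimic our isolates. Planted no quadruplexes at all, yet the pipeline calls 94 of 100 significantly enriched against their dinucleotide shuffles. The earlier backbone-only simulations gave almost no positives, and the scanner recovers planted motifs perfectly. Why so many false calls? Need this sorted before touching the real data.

The likeliest cause is the null model, assuming the shuffle runs across the whole genome. It preserves overall dinucleotide counts but spreads the islands' GC through the backbone, giving a uniform sequence at about 29 to 30% GC. Motif frequency rises very steeply with G content, so the 55% islands produce chance quadruplexes far more often than the shuffles do. The pipeline reads that as enrichment. This also explains why the backbone-only runs passed, and the planted-motif recovery gives me little reason to suspect the scanner.

The quickest check uses the simulations you already have. Map hits onto the known island coordinates, then shuffle each island and backbone segment separately and rerun the test. If hits cluster in the islands and positives fall to about 5 in 100 or fewer at p < 0.05, that settles it. If they stay high, check that originals and shuffles get identical strand and overlap handling, and that ties count against significance. With counts this low, use (b + 1)/(n + 1), where b of the n shuffles match or exceed the observed count, and avoid z-scores.

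The real isolates won't come with known boundaries, so the working fix is dinucleotide shuffling within windows well below the island size. Start at 500 bp and compare 250 bp and 1 kb, scanning the rejoined sequence so that motifs spanning boundaries are counted. Large windows will blur the islands again, while very small ones absorb real signal. If no size calibrates, segment by GC content and shuffle within segments.

Before touching the real data, fix the window size and test it on a few hundred fresh neutral genomes with varied island lengths and GC, plus a planted set to confirm that you can still detect enrichment. A false positive rate somewhat below 5% is fine, since small discrete counts make the test conservative.

Include islands of about 1 kb in that test, since motifs in real low-GC genomes often sit in G-rich patches of that size or longer. For the isolates, base enrichment claims on the windowed null. An excess that vanishes under it is shared with the surrounding sequence, though those motifs could still be functional.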